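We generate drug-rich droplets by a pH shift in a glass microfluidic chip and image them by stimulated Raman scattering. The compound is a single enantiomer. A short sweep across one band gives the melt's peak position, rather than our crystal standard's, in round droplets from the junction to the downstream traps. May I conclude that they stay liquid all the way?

The standard shortcut treats a melt-like peak as proof of liquid, yet a polymorph you never measured can peak there too and fill a droplet without deforming it.

Add second harmonic imaging at the junction, channel and traps, repeating as droplets age. Rotate the polarization so that poorly oriented crystals show up. Narrow emission at half the excitation wavelength from within droplets indicates crystals, and a Raman overlay checks their identity. Collect full spectra too. Call droplets noncrystalline only where and when they stay dark and match the melt throughout.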